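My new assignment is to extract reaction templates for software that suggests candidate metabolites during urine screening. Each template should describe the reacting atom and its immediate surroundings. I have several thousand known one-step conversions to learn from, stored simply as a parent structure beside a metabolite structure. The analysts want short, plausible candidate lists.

Every invented bond change would become a bad template, so the mapping comes first. Nothing in these pairs supplies the added atoms, and RXNMapper sometimes recruits parent atoms instead. That probably accounts for its roughly tripled share of partly correct sites relative to maximum common substructure alignment. I will use the latter, though LocalMapper should do equally well. Evidence for this ordering is limited, so before extracting anything I will score a random subset against manual labels, separate exact agreement from mere overlap, and check whether new groups contain old atoms.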